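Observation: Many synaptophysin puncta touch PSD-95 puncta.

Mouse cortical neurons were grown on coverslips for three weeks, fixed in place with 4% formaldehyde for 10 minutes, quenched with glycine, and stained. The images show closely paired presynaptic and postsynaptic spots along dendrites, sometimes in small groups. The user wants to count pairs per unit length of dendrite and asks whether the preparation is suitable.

Rejecting these pairs as fixation-induced clumps would waste usable images. Formaldehyde causes that problem when synaptosomes are fixed in suspension, where free particles can collide and stick together. That situation calls for the crosslinker EGS instead. These neurons were attached to glass when fixed, so their terminals were already in position.

Keep the formaldehyde protocol and count as usual. Check background and channel alignment, apply consistent intensity and distance thresholds, and divide the number of apposed pairs by the length of dendrite measured.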